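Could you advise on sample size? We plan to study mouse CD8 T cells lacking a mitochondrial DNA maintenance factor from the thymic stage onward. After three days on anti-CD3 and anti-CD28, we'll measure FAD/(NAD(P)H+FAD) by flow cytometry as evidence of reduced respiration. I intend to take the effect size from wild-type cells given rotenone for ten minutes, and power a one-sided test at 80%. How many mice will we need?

Your calculation lets a ten-minute block stand in for a defect carried through development. Cells with that much time probably adapt, so the short treatment may predict neither the size nor the sign of the difference.

Rotenone will lower the ratio. However, activated mouse B cells with impaired mitochondrial DNA replication can keep NAD(P)H near resting levels and show a raised ratio while respiring less. If your T cells do likewise, a one-sided test for a decrease will miss the defect however many mice you use. For T cells this is only a suspicion, and the evidence from different labs is mixed, so find out before fixing the number.

Run a pilot with resting and activated cells of both genotypes. Give aliquots 45–60 minutes in glucose-free or glucose-containing medium, record both channels, then add oligomycin and follow NAD(P)H to a plateau. Titrate it for your cells, taking 10 µM as a starting point. Controls should rise, and deficient cells should respond little, wherever their baseline lies. Check that interpretation against oxygen consumption. Then calculate mouse numbers for a two-sided test of the oligomycin response, using the pilot's between-mouse variation in one defined glucose condition.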